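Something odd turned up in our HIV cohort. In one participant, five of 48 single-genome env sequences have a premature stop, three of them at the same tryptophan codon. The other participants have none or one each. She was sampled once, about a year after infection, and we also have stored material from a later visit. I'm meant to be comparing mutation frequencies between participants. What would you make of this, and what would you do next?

My best bet is APOBEC3 editing, since a single G to A change turns a tryptophan codon into a stop. Edited stops are common in cellular DNA and much rarer in plasma RNA, so confirm which you sequenced. Then I'd check these in order:

1. Test for hypermutation by running all participants through Los Alamos Hypermut, each against their own consensus. Excess G to A changes in GG or GA contexts, on otherwise different backgrounds, suggest independent editing. Light editing can escape the test, so inspect the stops' context too.
2. Look for shared ancestry. Editing can hit the same codon repeatedly, so matching stops alone don't establish it. If the three cluster in a tree and share other changes outside APOBEC contexts, they may represent one mutation, copied by cell proliferation if this is proviral DNA, or by complementation. A stop late in the gp41 tail may also be viable.
3. Rule out carryover if the three are identical, by checking traces, plate positions and negative controls. Re-amplify from a fresh aliquot if in doubt.

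For the comparison, apply one hypermutant rule to everyone, count clearly inherited mutations once, and report frequencies per base sequenced separately for APOBEC-context sites and the rest. Keep her in, since five versus one in samples this size could be chance.

I'd use the later visit only if this stays unresolved, sequencing a similar number of genomes from plasma RNA. The same stop with the same linked changes would support a persisting lineage.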